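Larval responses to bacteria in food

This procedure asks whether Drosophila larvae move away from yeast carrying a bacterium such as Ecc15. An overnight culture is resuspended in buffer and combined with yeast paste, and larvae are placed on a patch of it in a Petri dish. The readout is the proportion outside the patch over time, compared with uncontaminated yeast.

Plain agar or agarose is the customary neutral surface, but it can eliminate escape from Ecc15 altogether.

1. Use LB or apple-juice agar, because stationary-phase bacteria apparently need nutrients beyond the paste to produce aversive cues.
2. Leave the patch there for 30 minutes before introducing larvae, to give metabolism time to resume.
3. Score for at least 2.5 hours beside clean yeast on the same medium, which should hold its larvae.
4. Repeat any negative from a nutrient-free surface on nutrient agar, since the larvae may have had nothing to avoid.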